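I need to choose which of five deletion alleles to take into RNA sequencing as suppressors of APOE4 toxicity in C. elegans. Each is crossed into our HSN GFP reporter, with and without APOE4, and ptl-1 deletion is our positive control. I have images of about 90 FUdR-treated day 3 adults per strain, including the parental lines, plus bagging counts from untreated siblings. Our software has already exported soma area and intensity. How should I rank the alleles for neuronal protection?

Most people would rank by those soma measurements, but your positive control would mislead you. Deleting ptl-1 alone makes the soma look larger and dimmer without increasing bagging, and your candidates might do likewise.

Return to the images, hide the genotypes, and score the axon between soma and vulval muscles. Accept a direct ventral run or an anterior run with one right-angle ventral turn. Count extra right-angle turns, atypical diagonals and anterior hooks as abnormal, even in unbroken axons. These resemble guidance errors, but in APOE4 worms they accumulate during adulthood and track egg-laying failure.

Divide abnormal axons by scored axons, and compare each combined strain with APOE4 alone by chi-squared test. Separately tally blebbing, beading and missing processes or cells, which appear less consistently. Confirm apparent losses without relying on GFP.

Sequence alleles that reduce both abnormal paths and sibling bagging while staying near control on their own. Support for this readout comes from one laboratory, so first check that ptl-1 deletion gives partial rescue in your images.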